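A cartridge prefilter rated at 20 µm can cost you a third to a half of cells only about 1 µm across. With cultured Synechococcus, both spun-bonded and pleated 20 µm cartridges cause losses of this size, while a much finer 5 µm track-etched membrane lets you recover nearly all the cells. So does a 35 µm pleated polypropylene cartridge. Choosing a rating twenty times the cell diameter therefore does not protect your yield. Watch for this whenever you collect or count small cells downstream of a cartridge, especially when scaling up from a flat membrane.

The loss depends on the cartridge's grade, even this far above cell size. Within one pleated design, moving from 20 to 35 µm restores recovery. The likely explanation is that fibrous media trap small cells within their thickness, whereas a membrane's discrete holes let them through. A less likely one is that the cells get through but are damaged or lost during collection.

1. When replacing a membrane prefilter with a cartridge, start with 35 µm pleated polypropylene rather than a 20 µm cartridge. It gives about 90% recovery, similar to the membrane. Switching from spun-bonded to pleated while staying at 20 µm does not solve the problem.

2. Measure recovery before committing samples. Pump a known suspension of your cells through your whole setup at working flow, and use flow cytometry to compare the number put in with the number finally recovered. Do this two or three times, with your usual membrane prefilter as the reference.

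3. If you recover clearly fewer cells with the cartridge than with the membrane, try a coarser grade first, or another product, and count again. Neither change is guaranteed to help.

The loss is known for one cultured strain with several 20 µm products, and the remedy for one 35 µm product. Other small cells, other 35 µm cartridges and hundreds of litres of dilute natural water could behave differently, so do not assume that they escape the loss. In those cases, run the check with your own cells and cartridge, in real sample water at full volume. Start at 35 µm, and keep the cartridge only if it gives about the same recovery as the membrane.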